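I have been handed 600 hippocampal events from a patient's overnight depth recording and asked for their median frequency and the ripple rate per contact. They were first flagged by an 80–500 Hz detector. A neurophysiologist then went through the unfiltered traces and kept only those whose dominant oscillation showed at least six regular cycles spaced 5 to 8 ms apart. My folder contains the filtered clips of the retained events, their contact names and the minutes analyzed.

A brief oscillation has a wide spectrum, so a strong one below 80 Hz can set off a detector like this and pass for a ripple. If these were unreviewed detections, I would need the wideband recording and a peak search reaching below the filter edge.

But each event was kept on the strength of its raw cycle spacing. Periods of 5 to 8 ms mean 125 to 200 Hz. Anything below 80 Hz would have cycles more than 12.5 ms apart and would never have reached my folder. The filtered clips will do.

I'll taper each clip, compute its power spectrum and take the maximum within 80–500 Hz. With our boundary at 250 Hz, I expect the dominant peaks all to be ripples. For each contact, I'll divide the count by the minutes analyzed and give the median frequency with its interquartile range. My methods paragraph will state the reviewer's selection rule, since the numbers describe the events that met it.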